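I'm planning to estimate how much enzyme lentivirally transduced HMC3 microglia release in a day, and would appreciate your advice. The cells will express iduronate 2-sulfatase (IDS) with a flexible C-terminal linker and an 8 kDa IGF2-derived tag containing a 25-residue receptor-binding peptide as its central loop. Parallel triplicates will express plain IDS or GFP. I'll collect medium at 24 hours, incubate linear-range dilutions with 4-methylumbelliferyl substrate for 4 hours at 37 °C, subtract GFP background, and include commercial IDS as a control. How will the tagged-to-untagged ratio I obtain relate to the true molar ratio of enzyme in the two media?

Your activity ratio equals the molar ratio if both enzymes have the same activity per molecule. The tag could disturb folding or block the active site, but it is only about a tenth the mass of glycosylated IDS, sits on a flexible linker, and would have to exclude a very small substrate. Badly folded molecules also tend to be retained in the cell. A twofold loss of activity in secreted enzyme seems unlikely.

Overexpression can saturate the enzyme that generates IDS's catalytic formylglycine, leaving some molecules inactive. Both constructs share the same catalytic domain and host, however, so this should largely cancel unless their expression differs severalfold.

The tag may also increase receptor-mediated recapture over 24 hours. That would lower activity and molecule number together, leaving your comparison of the media valid.

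I would expect your ratio to approximate the true molar ratio, roughly within a few tens of percent. Keep transduction levels comparable, and make sure the usual iduronidase step that releases the fluorophore is not limiting. Report the result as net accumulation over 24 hours, since recaptured enzyme is not counted.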